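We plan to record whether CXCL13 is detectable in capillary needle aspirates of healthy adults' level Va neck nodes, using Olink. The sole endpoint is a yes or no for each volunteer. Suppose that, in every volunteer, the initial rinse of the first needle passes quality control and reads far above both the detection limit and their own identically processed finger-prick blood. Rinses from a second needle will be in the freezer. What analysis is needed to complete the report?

The choice of pass matters when a study needs a rich protein profile or wants to compare levels across people. In healthy level Va nodes sampled and assayed this way, the first flush of the second pass yields stronger signal and more consistent profiles, so relying on the first needle can cost information.

Here, however, the endpoint is presence alone, and the first needle already settles it. CXCL13 is clearly measurable, and it stands well above blood from the same person, so ordinary carryover does not account for it. A larger reading from the second needle would produce the same yes. Assaying that tube would use sample and plate space without changing any entry in the report.

For each volunteer, we will tabulate the aspirate reading beside the blood reading and the detection limit. The finding will be worded as presence in the aspirate, since the assay does not measure secretion. We will score CXCL13 as present from the first pass and leave the remaining rinses frozen.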